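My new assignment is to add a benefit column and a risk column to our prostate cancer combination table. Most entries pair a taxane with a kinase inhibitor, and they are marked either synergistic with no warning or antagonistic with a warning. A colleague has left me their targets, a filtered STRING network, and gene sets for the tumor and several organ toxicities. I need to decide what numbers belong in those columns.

Synergistic, warning-free pairs tend to lie nearer both tumor and toxicity genes than antagonistic, flagged pairs do, so raw distance cannot fill my risk column. I'll propagate from the pooled targets, iterating p ← 0.5Wp + 0.5p₀ to convergence, with normalized adjacency W and uniform seed weights p₀. Non-seed genes above the ranked curve's elbow will go into positive-tailed preranked enrichment. Normalized disease scores will fill one column, and general and liver toxicity scores the other, as tentative indicators. I'll list cardiac and neural scores separately because they can remain backward.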